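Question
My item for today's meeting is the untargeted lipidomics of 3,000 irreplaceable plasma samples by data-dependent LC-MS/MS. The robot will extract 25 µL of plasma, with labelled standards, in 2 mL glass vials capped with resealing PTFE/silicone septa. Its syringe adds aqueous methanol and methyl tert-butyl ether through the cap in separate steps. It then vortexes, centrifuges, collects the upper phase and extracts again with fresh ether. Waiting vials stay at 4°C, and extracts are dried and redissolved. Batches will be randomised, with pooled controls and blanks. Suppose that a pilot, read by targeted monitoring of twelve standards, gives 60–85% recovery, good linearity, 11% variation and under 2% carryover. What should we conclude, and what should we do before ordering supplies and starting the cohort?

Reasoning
The pilot supports acceptable extraction and measurement of twelve standards. Recovery of 60–85% is workable with labelled standards, while the variation and carryover give no strong reason to redesign. Starting the cohort, however, assumes that the extracts are also clean enough for untargeted acquisition. Targeted monitoring cannot establish that, because it ignores almost every other ion.

Several things could make the assumption false. Lipid degradation is limited by cold storage, and drift is addressed by randomisation and pooled controls. Ether could escape through punctured caps, but standards should correct modest volume losses. Glass removes most concern about plastic tubes, which leaves the septum as the main untested material.

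An intact PTFE face shields the silicone behind it. Here that face is pierced before vortexing, then pierced again for collection and repeat extraction. Methyl tert-butyl ether swells silicone and can extract siloxane oligomers, so each puncture opens a route into the sample. Drying would retain the less volatile oligomers, and the lipid from just 25 µL of plasma could face a substantial background.

Would the pilot have revealed this? Severe suppression at the standards' retention times might have shown up, but contaminants could elute elsewhere or suppress consistently. In data-dependent acquisition, intense siloxane ions would also take fragmentation events away from weak lipids. Blanks would identify those ions afterwards, but subtraction cannot restore spectra that were never acquired. Leaching is chemically likely, although its severity is unknown and could prove tolerable.

The decision is to hold the bulk order and run a small comparison using the actual untargeted method. Expendable pooled plasma and solvent blanks should pass through the complete robot sequence, including the longest wait, with the proposed caps and with a silicone-free closure. The comparison should look for ion series spaced by 74.019 Da, the share of fragmentation events they consume, and the number of lipids identified. If the proposed caps cost identifications, the alternative should be adopted, provided it retains the ether. If they do not, the cohort can start unchanged.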